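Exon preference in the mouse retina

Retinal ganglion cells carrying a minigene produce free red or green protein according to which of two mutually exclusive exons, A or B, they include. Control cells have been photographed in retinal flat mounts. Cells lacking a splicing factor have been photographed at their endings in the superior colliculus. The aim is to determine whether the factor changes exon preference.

The controls were measured at somata and the mutants at terminals. Location alone can strengthen the dominant exon's signal in larval fly motor terminals, although that evidence concerns one gene and needs checking in mice.

Image both sites in both genotypes, using both exon-to-color assignments. At each site, compare genotypes using the geometric mean of the two constructs' B/A intensity ratios, which cancels unequal detection. Then calculate log2[(terminal B/A)/(somatic B/A)] for each construct. An exon-linked shift has the same sign in both, while a fluorophore effect changes sign.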